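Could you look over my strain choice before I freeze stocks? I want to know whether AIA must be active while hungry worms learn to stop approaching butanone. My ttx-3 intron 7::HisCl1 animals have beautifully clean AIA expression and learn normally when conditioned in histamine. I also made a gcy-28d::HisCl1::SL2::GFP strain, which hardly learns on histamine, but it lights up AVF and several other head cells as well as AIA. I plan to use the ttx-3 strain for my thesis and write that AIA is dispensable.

Keep the gcy-28d strain, and hold off on that sentence. Silencing AIA alone can leave learning intact even when AIA contributes, probably because other neurons cover for it. Your broader strain gives you a defect that you can try to reverse.

1. Inject it with sense and antisense HisCl1 plasmids at equal concentrations, both under the long ins-1 promoter. This should spare AIA while the other cells remain sensitive to histamine. Make an unc-4 version to spare AVF for comparison.

2. Condition the parent and knockdown strains without food for 90 minutes, crossing 0 or 1 mM butanone with 0 or 10 mM histamine. Wash three times and test without histamine.

3. Test the odor-by-histamine interaction by two-way ANOVA. Drug-free learning and attraction after histamine alone must both be normal.

4. Target GFP with the same promoters to check for RNA spread. Faint ASI expression will be hard to judge.

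If sparing AIA brings learning back, write that a circuit including AIA is needed. Your ttx-3 result would then suggest redundancy, although weaker silencing could also explain it.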